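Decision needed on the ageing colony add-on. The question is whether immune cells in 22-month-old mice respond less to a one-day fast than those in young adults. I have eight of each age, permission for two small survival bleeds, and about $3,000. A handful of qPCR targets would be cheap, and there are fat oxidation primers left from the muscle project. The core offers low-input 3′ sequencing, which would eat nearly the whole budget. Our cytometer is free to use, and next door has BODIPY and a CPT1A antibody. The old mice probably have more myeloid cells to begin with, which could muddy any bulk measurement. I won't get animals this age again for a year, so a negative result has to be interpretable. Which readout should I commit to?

Commit to 3′ sequencing on one purified cell type, with each mouse sampled fed and fasted. Flat qPCR results could just mean you picked the wrong genes, and neither BODIPY staining nor CPT1A protein is certain to move in a day. Sequencing lets you see the response in young mice and ask how much of it the old ones retain.

I'd use B cells isolated with CD19 beads, because they are plentiful in small bleeds and purification removes the myeloid confound. Your conclusion will then be about B cells. Use the free cytometer on an aliquot of every bleed to record lineage counts, purity and age-associated B cells. That also gives you fasting-induced redistribution as a second result.

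Before touching the old animals, rehearse on three or four spare young mice. Confirm that a fasted bleed yields enough RNA for the core, since counts drop sharply, and check for a rise in Fkbp5 and a fall in Srebf1, Insig1 and Scd1, which follow insulin down. Don't rely on your fat oxidation primers, because Cpt1a and Slc25a20 can stay flat in PBMCs even from young mice after a successful one-day fast. These patterns may not hold in every colony or in purified B cells, so run both sets in the rehearsal. Get a quote for all 32 libraries plus beads. If yield or cost rules out purification, sequence total leukocytes and use the flow proportions to help interpret them, accepting weaker evidence about changes within cells.

Take about 100 µL per bleed, within your approval, two weeks apart at the same clock time, with half of each age fasted first. Record weight loss and ketones, because heavier old mice may experience a milder fast. Freeze cells in lysis buffer and prepare all libraries together.

Make the primary test the age by fasting interaction on a single response score, using a gene set fixed beforehand from independent data, ideally from mouse blood cells. Picking genes from your own young group would make the old mice look blunted automatically. Eight per age gives good power only for large differences, around 1.5 standard deviations, so report the confidence interval. A negative is interpretable if the young mice clearly respond and that interval excludes the loss you would care about.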